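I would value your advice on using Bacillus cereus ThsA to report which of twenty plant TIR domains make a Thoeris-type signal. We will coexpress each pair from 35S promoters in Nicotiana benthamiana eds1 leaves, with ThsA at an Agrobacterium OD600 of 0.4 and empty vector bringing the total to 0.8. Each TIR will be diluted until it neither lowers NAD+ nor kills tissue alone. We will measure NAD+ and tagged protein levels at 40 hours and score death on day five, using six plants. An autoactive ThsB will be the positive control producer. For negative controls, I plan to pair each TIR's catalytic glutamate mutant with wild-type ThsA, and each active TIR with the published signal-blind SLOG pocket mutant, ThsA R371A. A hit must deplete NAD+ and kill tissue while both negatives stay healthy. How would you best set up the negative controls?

Your rule lets either negative control veto a hit, so each must stay healthy when a TIR really does make the signal. The glutamate mutants are well suited to this, because they remove catalysis while keeping the protein, and your blots will reveal any that are unstable. The eds1 background and the dilutions already make direct TIR toxicity unlikely, and empty vector keeps the bacterial load even.

ThsA has had less scrutiny. Every TIR is tested alone, but neither form of ThsA is. R371A is described as unable to respond to the signal, but does that make it inactive in a leaf? Its SIR2 NADase site is intact, and the substitution lies in the domain that regulates that site through the protein's assembly state. Altering such a pocket can loosen restraint as well as prevent binding. Even modest unregulated activity could matter after days of 35S expression, and death from NAD+ depletion would not need EDS1.

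If that happened, R371A patches would lose NAD+ and die whichever TIR accompanied them. A true producer would activate wild-type ThsA, its glutamate mutant would stay healthy, and you would still reject it. You could finish with no hits among twenty, while ThsB with wild-type ThsA performed perfectly and every protein accumulated.

I cannot say that R371A will behave this way, but a mutation in the NADase site, such as N112A, avoids the risk by disabling the damaging activity itself. It shows that death requires catalysis by ThsA. It does not test the pocket, so R371A would still add information if it proved quiet.

I would keep the TIR glutamate mutants and make catalytically dead ThsA the second required negative. Before the screen, infiltrate wild-type, R371A and dead ThsA at 0.4, each with empty vector and with ThsB, using your planned readouts. Proceed once wild-type ThsA harms tissue only with ThsB, and use R371A as supporting evidence only if it accumulates and stays inactive in both conditions.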